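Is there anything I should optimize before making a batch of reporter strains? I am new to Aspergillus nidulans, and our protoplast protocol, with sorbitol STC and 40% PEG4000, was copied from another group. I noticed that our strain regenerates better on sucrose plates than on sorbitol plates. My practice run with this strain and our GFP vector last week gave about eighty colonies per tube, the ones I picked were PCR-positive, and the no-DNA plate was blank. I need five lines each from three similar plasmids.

You can go ahead with the protocol you have. The buffer sugar becomes a concern when a fungus has no working procedure, or when healthy protoplasts give hardly any transformants. In those cases, a borrowed sorbitol recipe can be the whole problem, and it pays to test mannitol, sorbitol and sucrose across several PEG concentrations.

Your practice run rules that out. The same strain in the same solutions gave you plenty of real transformants, with a clean negative control. Many fungi transform well in sorbitol, and yours is evidently one of them. Its liking for sucrose plates is no reason to alter the STC, because regeneration does not tell you which sugar is best for getting DNA in.

Prepare protoplasts as you did last week and set up one or two tubes per plasmid, with the GFP vector and a no-DNA tube as controls. Plate on the same selective medium. Pick about ten colonies per construct to allow for losses, purify them, and check them by PCR and fluorescence alongside the parent strain.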